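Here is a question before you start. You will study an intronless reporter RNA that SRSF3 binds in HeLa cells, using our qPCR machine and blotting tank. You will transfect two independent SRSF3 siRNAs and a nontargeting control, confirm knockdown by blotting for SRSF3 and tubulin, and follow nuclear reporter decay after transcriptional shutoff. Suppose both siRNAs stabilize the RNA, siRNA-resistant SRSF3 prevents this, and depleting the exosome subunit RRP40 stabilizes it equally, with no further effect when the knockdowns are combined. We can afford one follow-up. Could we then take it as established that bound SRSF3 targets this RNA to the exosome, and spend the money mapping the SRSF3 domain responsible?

Let's start with what these results would exclude. Two siRNAs and a rescue make an off-target effect very unlikely, and measuring decay after shutoff separates stability from synthesis. Shutoff itself perturbs cells, but our control shares that treatment. SRSF3 also promotes export, so nuclear retention could resemble stabilization, although an independent export defect should add to the effect of RRP40 depletion. Provided we could still have measured slower decay, the lack of additivity reasonably places SRSF3 and the exosome in one pathway.

Now we ask whether anything requires SRSF3 to act while bound to this RNA. SRSF3 controls the splicing and export of many transcripts, and our knockdown lasts days. If its loss reduced an exosome subunit or adaptor, or flooded the exosome with misprocessed RNA, our reporter would be stabilized. Both siRNAs would do it, resistant SRSF3 would reverse it, and depleting RRP40 would add nothing because the pathway was already impaired. We would get every stated result, and blots for SRSF3 and tubulin would look exactly as expected. Binding is only modest reassurance, since SRSF3 binds thousands of RNAs.

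Would domain mapping expose that alternative? Probably not, because the RNA recognition motif and RS domain are also needed for SRSF3's other jobs. We could obtain a clean map and attach it to the wrong mechanism.

We can separate the explanations by changing the RNA while leaving cellular SRSF3 intact. If bound SRSF3 drives decay, a reporter lacking its binding sites should be stable and respond little to either knockdown. If the effect is indirect, that reporter should remain unstable and still be stabilized by SRSF3 depletion.

An indirect effect remains too plausible for us to call direct targeting established. We should spend the follow-up comparing wild-type and binding-site mutant reporters under the same knockdowns, confirming loss of binding by immunoprecipitation and qPCR.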